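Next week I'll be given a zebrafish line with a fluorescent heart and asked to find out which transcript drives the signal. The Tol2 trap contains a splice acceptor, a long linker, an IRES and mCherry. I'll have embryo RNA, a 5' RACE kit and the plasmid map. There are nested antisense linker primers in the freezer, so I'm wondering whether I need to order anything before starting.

The freezer primers will work only if the linker survives splicing. An IRES trap can still light up when a cryptic acceptor beside the reporter is used and the upstream cassette sequence is lost. I don't know whether this zebrafish construct does that, but primers in mCherry would cover both possibilities.

I'll scan the cassette for acceptor motifs to flag candidates. Since the host is unknown, my actual test will be RACE, first trying the reverse transcription primer and both nested primers inside the mCherry coding sequence. I'll include a tube without reverse transcriptase and sequence every band, even one shorter than the map allows.

Then I'll read upstream from mCherry until the cassette ends, map the rest, and compare the boundary with host donors, allowing for an exonic insertion. Genomic flanking PCR will confirm position and orientation.

If I see only the designed junction, the linker primers will do for later work. A downstream junction means staying in mCherry, and a mixture means measuring each form separately, as PCR favors the shorter one. Today I'll order three mCherry primers.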